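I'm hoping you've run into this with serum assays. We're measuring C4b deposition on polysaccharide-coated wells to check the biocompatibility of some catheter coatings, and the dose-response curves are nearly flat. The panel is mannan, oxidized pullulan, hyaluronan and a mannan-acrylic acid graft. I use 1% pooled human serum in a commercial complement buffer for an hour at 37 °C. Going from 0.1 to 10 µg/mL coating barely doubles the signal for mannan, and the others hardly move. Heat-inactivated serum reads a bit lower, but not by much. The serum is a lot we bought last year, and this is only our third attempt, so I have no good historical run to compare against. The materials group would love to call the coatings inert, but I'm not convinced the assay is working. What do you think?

I agree with you: the assay isn't working yet, so you can't call anything inert. Mannan should give a strong signal that largely disappears with heat inactivation, so yours is mostly background. I'd check these in order:

1. The serum may be inactive, especially after storage at −20 °C or repeated thawing. Get complement-preserved serum with normal MBL activity, store single-use aliquots at −80 °C, and dilute on ice.
2. Nonspecific C4 adsorption or antibody binding may be masking deposition. Block with 1% BSA, wash with 0.05% Tween 20, and try more dilute detection antibody.
3. The buffer may be wrong. You need calcium and magnesium (about 2 mM and 1 mM), without EGTA or EDTA.
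4. The coating may be poor. Use 10 µg/mL mannan overnight in pH 9.6 carbonate on high-binding plates.

On one plate, compare old and new serum at 0.5 to 4% for 30 minutes on mannan, IgG and blocked-only wells, including no-serum and 10 mM EDTA controls. Rescue by new serum implicates your lot, while IgG working alone points to MBL or mannan coating. High EDTA readings indicate background.

Once mannan works, confirm the other polymers stay attached, since hyaluronan and pullulan adsorb poorly. For the biocompatibility claim, also measure C3a and sC5b-9 in serum exposed to coated catheter pieces, because C4b misses alternative pathway activation.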